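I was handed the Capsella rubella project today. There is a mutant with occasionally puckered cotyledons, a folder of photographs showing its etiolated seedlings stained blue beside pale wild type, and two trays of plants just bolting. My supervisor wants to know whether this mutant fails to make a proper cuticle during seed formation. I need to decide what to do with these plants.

Those photographs can't date the defect. The surface might have held until germination and then failed, perhaps from stretching. I'll have to open seeds and stain the embryos.

My biggest worry is going in too young. Normal Arabidopsis embryos soak up dye even with a continuous-looking cuticle, and only start resisting around mid torpedo. I can't assume the same calendar or dye response in Capsella. I'll therefore mark flowers as they open and run wild type at several ages, looking for full-grown, still moist embryos that stay pale. I must also see that the mutant has caught up, or I could mistake delay for leakage.

After dissection, undamaged embryos go into baskets. I'll start with one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, then five big tap-water rinses, keeping some undyed for the photographs.

I'll count stained embryos and note coverage, listing puckered ones separately. I need lots, because half could look fine despite a real defect. If only the seedlings leak, I'll report that the barrier probably fails after germination.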